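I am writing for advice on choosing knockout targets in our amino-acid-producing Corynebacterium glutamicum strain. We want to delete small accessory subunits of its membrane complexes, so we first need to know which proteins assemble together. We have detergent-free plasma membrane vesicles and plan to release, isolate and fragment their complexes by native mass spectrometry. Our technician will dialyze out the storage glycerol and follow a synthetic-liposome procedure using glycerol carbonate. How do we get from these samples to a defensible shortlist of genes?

Change the spray solution first, because your shortlist can include only subunits that you have time to identify. Cell membranes typically hold 30–50 lipids per protein, around a twentieth of the load in lipid-rich liposomes. A powerful supercharger should therefore be unnecessary, while removing all glycerol takes a stabilizer away from vesicles prone to clumping. A spray that fails early could leave you with masses but no gene names.

Omit the glycerol carbonate. After cleanup, adjust to 5% (v/v) ordinary glycerol, 500 mM ammonium acetate and approximately 300 μg/mL protein. The glycerol serves as a gentle supercharger and supports lengthy acquisitions. Evidence across organisms is lacking, so test your vesicles with and without it on one tune file, looking for additional complexes at minimal collision energy and lasting signal.

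Then identify each isolated assembly using combined electron-capture and collisional fragmentation. Shortlist genes whose products are supported both by fragments and by subunit ejection that balances in mass and charge. Do not rule out undetected candidates, since detection favors abundant proteins with large exposed regions.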